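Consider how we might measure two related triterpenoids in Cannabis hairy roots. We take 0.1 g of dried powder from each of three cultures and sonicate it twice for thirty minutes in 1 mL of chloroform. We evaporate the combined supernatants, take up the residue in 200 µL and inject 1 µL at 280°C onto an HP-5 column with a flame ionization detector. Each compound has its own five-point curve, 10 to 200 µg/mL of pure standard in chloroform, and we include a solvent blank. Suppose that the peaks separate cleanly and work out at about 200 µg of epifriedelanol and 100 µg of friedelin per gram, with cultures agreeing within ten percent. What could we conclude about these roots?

Let's first work back to the vial. From 0.1 g of powder we have 20 µg of epifriedelanol and 10 µg of friedelin, which in 200 µL gives 100 and 50 µg/mL. Both sit comfortably within their curves.

Now we ask what the chloroform and sonication do besides extracting. The bath warms, and aged chloroform can carry acid. Could we be converting the alcohol into the ketone, or dehydrating it? To make our friedelin that way, we would need to oxidise a third of the original epifriedelanol, which is implausible for a saturated secondary alcohol in stabilised solvent without a real oxidant. Both compounds are involatile enough to survive evaporation. Chloroform can also leach plasticware, but a contaminant would have to coincide with these late, cleanly separated peaks.

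Next comes the inlet. A temperature of 280°C is ordinary for these triterpenoids, and the standards experience it too. Root material can mask active sites on the liner, letting slightly more of the free alcohol through than in pure solvent. At 50 to 100 ng per injection with a clean liner, we would expect a modest bias, well short of the twofold gap. Separate curves already handle differences in detector response.

Finally, we have the handling losses. Some extract stays in the pellet, lowering both values, while evaporation from the final 200 µL raises both. These effects could shift the absolute figures by very roughly ten or twenty percent, but they largely cancel in the ratio. Agreement between cultures shows precision, and a spiked sample and third extraction would refine the accuracy.

We can conclude that these roots contain about 200 µg of extractable epifriedelanol and 100 µg of friedelin per gram dry weight, consistently across the three cultures, with epifriedelanol about twice as abundant. The identities rest on matching retention times, which is reasonable for two known constituents of Cannabis roots.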